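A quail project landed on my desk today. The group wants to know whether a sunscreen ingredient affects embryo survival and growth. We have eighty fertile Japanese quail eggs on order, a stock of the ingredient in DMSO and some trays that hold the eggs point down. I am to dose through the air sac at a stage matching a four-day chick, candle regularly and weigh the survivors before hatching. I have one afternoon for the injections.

My first thought was to dose a full tray and then go round with the wax. But a young embryo rides at the top of the yolk, so in those trays it would sit right under the DMSO. In chickens, even a few minutes in that position reportedly raises mortality. I could lose controls and blame the ingredient for deaths that reflect my working order.

So my rule is that each egg is sealed and on its side before I reach for a pen or another egg.

I will incubate horizontally from the start, at 37.5°C and 60% humidity, and find a bench rack that cradles small eggs sideways. On the day, I will candle, mark air sacs, randomise the live eggs and interleave treatments. Labels, solutions and molten paraffin must all be ready first.

The chicken volume of 20 µl seems excessive for a 10 g egg, so I will try 3 µl. Concentration is dose times egg mass divided by volume, so 0.6 µg/g needs 0.6 × 10 ÷ 3, or 2 µg/µl.

For each egg, I will disinfect the blunt end, drill, release the drop onto the inner membrane without puncturing it, seal and lay it down within seconds. The eggs will go back horizontally to random incubator positions and be turned every six hours.

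The chicken advice rests on bench experience, and I am only inferring that it holds for quail. I will therefore begin with a few vehicle and uninjected eggs and candle them over the following days. If vehicle losses are clearly higher, I will check time upright and membrane damage, then lower the volume.

I will also save tissue from a few embryos at each dose for chemical analysis. Normal growth tells me little unless the ingredient reached them.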